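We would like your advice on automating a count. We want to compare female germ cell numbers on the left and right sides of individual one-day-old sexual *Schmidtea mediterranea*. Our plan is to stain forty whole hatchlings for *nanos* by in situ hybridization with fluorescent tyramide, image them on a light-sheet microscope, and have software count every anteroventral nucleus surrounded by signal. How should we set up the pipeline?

Add a *piwi-1* channel before you image anything. Roughly three fifths of the anteroventral *nanos*+ cells at this age have no detectable signal for that germ cell and neoblast marker, so even flawless software would return about 2.5 times the double-positive count. The leading interpretation is that these are not germ cells, whether they are somatic cells such as nearby brain neurons or reflect nonspecific labeling, with weakly expressing early germ cells a less likely alternative.

Run several day-old hatchlings through the two-color stain as a pilot. Have the software call each channel independently for every cell, and check its calls by eye. On both sides of the animal, confirm that neoblasts as deep as your target cells show clear *piwi-1*, so that weak signal is not scored as absence. Leave *klf4l* out of the classification rule, because it would reject almost half of the female double positives.

Export two numbers per side, one for double positives and one for unidentified *nanos*-only cells. If the pilot shows many of the latter, run your left-right comparison on double positives first and present the other tally beside it.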